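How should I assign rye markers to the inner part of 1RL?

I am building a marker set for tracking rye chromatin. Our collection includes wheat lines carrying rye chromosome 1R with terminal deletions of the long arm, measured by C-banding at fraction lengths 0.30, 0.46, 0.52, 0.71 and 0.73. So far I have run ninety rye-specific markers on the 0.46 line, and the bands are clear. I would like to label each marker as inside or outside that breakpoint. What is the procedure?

Best answer: Run the same markers on the lines broken farther out, and label a marker as inside only if those lines retain it too. Two independent extra lines are the minimum, and one should be your 0.52 line because it breaks just past the boundary. Use the full collection for any marker you will rely on heavily.

The reason is that a broken chromosome sometimes picks up a small piece from its own distal end. C-banding can miss that piece, yet its markers give perfectly clear bands. The wheat line 4AL-13 is an example. Most lines are probably what they seem, but there is no dependable rate to apply to your rye stocks, so check their patterns.

Include controls to establish the arm: wheat without rye, wheat with intact 1R, and the 1RL and 1RS telosomic additions. Then tabulate the scores and read them as follows.

- A marker present at 0.46, 0.52, 0.71 and 0.73 is proximal to your boundary.
- A marker absent at 0.46 is distal, provided it is also absent at 0.30 and, once it appears in the series, stays present in all longer arms.
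- A marker present at 0.46 but absent from longer arms may be on a retained fragment. Set aside the 0.46 score and locate it with the remaining lines.

Retest any solitary exception. When many markers share one, treat it as a rearrangement and bin them separately. Adding only the 0.30 line would not expose this, since fragment markers would simply seem to lie between 0.30 and 0.46.

Next, shuffle the line order until the retained sets fit inside one another with the fewest violations. Your 0.71 and 0.73 lines could easily swap. Before adopting markers for tracking, compare their positions with a rye assembly or linkage map.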